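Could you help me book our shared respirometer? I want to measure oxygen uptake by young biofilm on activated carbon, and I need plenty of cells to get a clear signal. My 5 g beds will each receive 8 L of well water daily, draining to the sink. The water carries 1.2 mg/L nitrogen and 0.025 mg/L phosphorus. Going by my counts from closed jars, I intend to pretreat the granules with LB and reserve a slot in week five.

Switch to 24 mg sucrose per dry gram and book the instrument for about day eight. Your jars favoured LB because their minerals were never renewed. For the beds, work out concentration × total volume passed ÷ dry mass. By day eight, each gram receives about 15 mg nitrogen and 0.32 mg phosphorus, against approximate needs of 1.2 and 0.26 mg. Sucrose clings to the carbon meanwhile and may build several times more biofilm than LB. Week five would probably miss the brief maximum. Its timing is uncertain, so count pilot samples on neighbouring days.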